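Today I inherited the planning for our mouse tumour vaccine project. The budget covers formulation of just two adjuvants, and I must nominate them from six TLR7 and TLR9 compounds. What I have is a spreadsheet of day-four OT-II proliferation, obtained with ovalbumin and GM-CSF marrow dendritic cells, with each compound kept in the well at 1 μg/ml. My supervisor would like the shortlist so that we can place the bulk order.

Ordering the top two now could discard a useful adjuvant, because the spreadsheet blends stimulation with suppression. These compounds make the dendritic cells produce prostaglandin E2 (PGE2) as well as nitric oxide. Inhibiting nitric oxide synthase alone would recover very little, and IL-2 would not fix it. I need cyclooxygenase blocked at the same time.

First I will seed 48-well plates with 1×10^5 dendritic cells and 5×10^5 CFSE-labelled OT-II cells per well, testing vehicle and each compound with and without 25 μg/ml ovalbumin. Every condition starts in solvent, 40 μM L-NMMA, 10 μM indomethacin, or both inhibitors. An uninhibited set with 0.1 μM cognate peptide may distinguish compounds that wipe out the protein response.

On days three to four I will assay nitrite with Griess reagent, and PGE2 and IFN-γ by ELISA. On day four I will measure dye dilution, live numbers and dead CD4 cells, including without antigen, where TLR7 stimulation can still kill. Poor rescue would send me back to titrate the inhibitors against leftover mediators.

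Each response gets divided by its own arm's antigen-only response, since that rises with inhibitors too. Double inhibition then estimates stimulation, while the solvent arm, mediators and death describe suppression.

The purchase must reflect both. A compound can lead after rescue and still expand T cells poorly in mice, so I will keep candidates with mild suppression and low nitrite and PGE2 in contention. Their advantage is only weakly established and needs checking.

Because duration and precursor number alter inhibitor effects, I will also grow 5×10^3 T cells with 1×10^5 dendritic cells for two weeks with medium changes. After spiking in congenic reference cells at harvest, I get the yield from (target events ÷ reference events) × reference cells added.

The bulk order should wait for a small immunisation read around day eleven, as day four can hide differences. The inhibitors are assay tools and will stay out of the vaccine.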